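A microscopist would naturally assume that a rising correlation between two labels means that the proteins have moved together. At super-resolution, however, a scarce protein gives a patchy, noisy image, which probably drags the correlation towards zero. Simply making more protein could raise it.

A geneticist might similarly credit disease with the unusual wiring of disease genes in an interaction network. Yet those genes favour biological functions that are unusually wired anyway, so random controls generally overstate the difference. In each field, the things compared differ in a background quantity that helps to set their scores.

**Worked case**

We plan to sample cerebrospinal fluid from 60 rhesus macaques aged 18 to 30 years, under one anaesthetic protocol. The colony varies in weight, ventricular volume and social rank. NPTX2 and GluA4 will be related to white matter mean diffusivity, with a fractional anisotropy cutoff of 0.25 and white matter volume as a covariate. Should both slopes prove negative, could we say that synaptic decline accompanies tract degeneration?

We must first ask whether a background quantity could order the animals in the same way, since it would then pass for pathology. Ventricular volume is the counterpart of protein abundance and gene function. Human evidence, though limited, suggests that larger ventricles both dilute proteins and inflate diffusivity through fluid contamination. If macaques behave similarly, both slopes will be pushed negative, overstating the biological connection.

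Neither the cutoff nor the covariate rules this out. Measure ventricular and intracranial volumes on structural images, regress the former on the latter, and retain the standardized residual. Fit NPTX2 and GluA4 separately, each with and without it, in the same animals. Report confidence intervals and the attenuation, 1 − (adjusted slope / original slope). Unlike imaging noise, enlargement can be part of the disease, so substantial attenuation leaves the cause unresolved. Claim independence from ventricular size only for a protein whose slope persists.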